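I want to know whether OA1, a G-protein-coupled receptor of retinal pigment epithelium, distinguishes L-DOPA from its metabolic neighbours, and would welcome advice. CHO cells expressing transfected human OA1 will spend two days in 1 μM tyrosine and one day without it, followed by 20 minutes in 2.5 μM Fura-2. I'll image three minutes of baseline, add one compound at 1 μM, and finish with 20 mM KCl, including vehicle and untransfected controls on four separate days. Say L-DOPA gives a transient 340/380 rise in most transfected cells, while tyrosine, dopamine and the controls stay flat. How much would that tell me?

My first thought is whether abundant OA1 in CHO cells could borrow a G protein it rarely uses in pigment epithelium. It could, but all three compounds face the same receptor and coupling machinery. To fake selectivity, that machinery would have to conceal a substantial response to the other two, whereas overexpression usually makes weak agonists easier to see. So this limits my claims about native signalling more than the comparison itself.

Could tyrosine look inactive because it has already desensitised the receptor? A day without it makes that unlikely, and the L-DOPA response would show that functional receptor remains.

I also wonder whether flat cells might simply be unresponsive. CHO cells have few voltage-gated calcium channels, so KCl may do little even when they are healthy, and I'd finish with ATP instead. Still, poor health or loading would hardly sort itself by compound over four days.

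I'd take your result as good evidence that OA1 distinguishes the three functionally: at 1 μM, L-DOPA triggers an OA1-dependent calcium signal and its neighbours don't. They could still bind without activating, or act at higher concentrations, which matters because plasma tyrosine is tens of micromolar. I'd follow with concentration curves and test whether either blocks the L-DOPA response.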